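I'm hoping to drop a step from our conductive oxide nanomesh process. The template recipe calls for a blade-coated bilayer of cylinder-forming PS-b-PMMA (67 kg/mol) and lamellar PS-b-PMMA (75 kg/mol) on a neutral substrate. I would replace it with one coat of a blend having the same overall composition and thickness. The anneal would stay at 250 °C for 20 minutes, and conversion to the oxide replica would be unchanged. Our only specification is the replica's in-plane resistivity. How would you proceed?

I would make the switch. The time to hesitate over merging passes is when a product depends on cylinder orientation. For example, PS-b-PMMA with PMMA cylinders on a neutral substrate orders vertically as two 80 nm coats but randomly as one 160 nm coat. The inverse polymer is vertical as one coat and horizontal as two. Even an anneal as long as yours leaves those differences in place.

Your specification, however, is in-plane resistivity alone. For this 67 and 75 kg/mol pair, the bilayer and the blend give replicas with nearly identical resistivity after 20 minutes at 250 °C. The extra pass buys you nothing that you need, and a campaign of cross-sectional imaging would not alter the decision.

Weigh the two polymers in the proportions that they have in the bilayer, dissolve them together in toluene, and set the blade to give the same total dry thickness. Keep the full anneal, convert to oxide and carry out your routine resistivity check. Adopt the single blended coat for the next batch.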